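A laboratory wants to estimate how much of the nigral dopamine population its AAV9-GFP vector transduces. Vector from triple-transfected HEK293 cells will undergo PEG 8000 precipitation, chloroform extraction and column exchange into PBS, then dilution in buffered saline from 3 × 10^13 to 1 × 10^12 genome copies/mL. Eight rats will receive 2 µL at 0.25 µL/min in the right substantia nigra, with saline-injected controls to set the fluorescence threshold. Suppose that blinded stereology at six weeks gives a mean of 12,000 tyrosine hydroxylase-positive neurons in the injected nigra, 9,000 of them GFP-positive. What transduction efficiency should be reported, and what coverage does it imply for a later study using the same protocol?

The arithmetic gives 9,000 out of 12,000, but I want to know what each count responds to. The numerator is green fluorescence in a tyrosine hydroxylase-positive cell body. Without transduction I would see only autofluorescence, mostly near the needle track, which the saline controls capture. Bright neighbouring fibres could make a negative cell look positive, but scoring filled cell bodies in focus should limit that to a few cells, far short of thousands.

The denominator includes only neurons that survive and still express tyrosine hydroxylase. Could albumin or chloroform carried through purification have inflamed the nigra or killed some? Saline wouldn't reproduce that. But the column removes small solvent molecules, and the thirtyfold dilution reduces whatever remains, including protein, before just 2 µL is injected. I wouldn't expect those traces to cause appreciable loss.

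GFP itself can suppress tyrosine hydroxylase or kill these neurons at high expression, which would hide transduced cells from both counts. Here the dose is 2 × 10^9 genome copies, which is moderate. To bring coverage by surviving, labelled neurons down to 60%, the nigra would have had to start with 15,000 and lose a fifth. Yet 12,000 is well within the usual range for one rat nigra, roughly 10,000 to 15,000, so nothing suggests substantial depletion. Counting the uninjected side in the same sections would check for a smaller loss.

I would report a transduction efficiency of 75% of nigral tyrosine hydroxylase-positive neurons at six weeks. A later study using the same protocol can plan on about three quarters coverage, or roughly 9,000 dopamine neurons per injected side, with about a quarter showing no detectable expression.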